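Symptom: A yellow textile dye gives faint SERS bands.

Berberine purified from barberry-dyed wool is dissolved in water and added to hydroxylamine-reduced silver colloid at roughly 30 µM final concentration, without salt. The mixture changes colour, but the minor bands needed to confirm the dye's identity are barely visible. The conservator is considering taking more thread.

Remedy: Dilute before sampling again. When berberine alone aggregates this silver, signal peaks near 1 µM, drops severalfold at 10-100 µM and vanishes at 0.1 µM. Adjust the dye to about 20 µM, add one volume to nineteen of fresh colloid, and measure immediately. Residual impurities may shift the optimum, so also try threefold higher and lower doses, favouring the strongest extinction band near 700 nm. Do not rely on colour change, which overdosed mixtures also show, or on monolayer estimates, which are too imprecise.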